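Chemistry doesn't stop because I've finished preparing a sample. That seems to connect both things I've been reading.

Insect cells secrete the enzyme ACE2 perfectly well, but its purification tag disappears during culture, probably nibbled off by the enzyme itself. Little protein then sticks to the column, and the natural, mistaken verdict is that little was made.

SpyCatcher and SpyTag, protein partners that link permanently, can apparently continue linking in stored samples after boiling in detergent, possibly because one refolds. A late gel then overstates the original coupling. Either way, change during a delay gets a familiar but wrong explanation.

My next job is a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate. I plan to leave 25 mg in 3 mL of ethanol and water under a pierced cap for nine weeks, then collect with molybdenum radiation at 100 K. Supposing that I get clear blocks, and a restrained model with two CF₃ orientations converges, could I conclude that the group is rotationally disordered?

I'd be interpreting an aged sample by what went into it. The longer a reaction has to run, the less parent remains and the more product there is to find. My CF₃ could be the missing tag, with disorder as the comfortable explanation, and clear blocks would no more reveal the sample's history than sharp gel bands do. I might report two orientations of a group that isn't there.

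The particular fact to remember is that this salt's CF₃ can become COOH over weeks in aqueous ethanol. It is thinly documented, with no established mechanism, but restraints could mask the ten surplus electrons, so convergence won't settle it.

Before splitting anything, I'll omit the fluorines and look for two peaks roughly 123° apart around a flat carbon. I'll also submit mother liquor, washed crystals and starting solid for high-resolution negative electrospray, watching for a 23.998 Da drop. If the crystals contain carboxyl, I'll refine two oxygens freely, locate the proton, recount the cations and report a different compound.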